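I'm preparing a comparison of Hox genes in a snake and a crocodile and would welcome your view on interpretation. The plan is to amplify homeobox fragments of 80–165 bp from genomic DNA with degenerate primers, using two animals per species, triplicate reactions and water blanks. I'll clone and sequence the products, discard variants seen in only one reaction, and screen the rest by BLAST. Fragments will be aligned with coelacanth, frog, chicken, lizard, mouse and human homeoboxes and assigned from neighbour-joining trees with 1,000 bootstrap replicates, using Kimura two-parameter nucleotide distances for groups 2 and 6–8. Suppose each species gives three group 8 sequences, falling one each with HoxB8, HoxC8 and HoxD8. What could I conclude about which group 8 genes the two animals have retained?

Let's start with what a clone tells us: a stretch of DNA between two primer sites was present in the tube. We need to decide whether anything other than three genes could give us three sequences in three different places on the tree.

Our main worry is that the fragments are short and conserved, so we might mislabel them. Group 8 homeodomains are nearly identical as proteins, but 80–165 bp gives us roughly 25–55 third codon positions, many of them free to vary. The paralogues separated before the jawed vertebrates diversified, whereas our animals have much closer references in lizard and chicken. Orthologues should therefore usually retain a recognisable likeness, although the shortest fragments may get modest bootstrap support. If the signal were just noise, we would expect sequences to pile up on one branch or fall between branches. Getting one per gene in both species would be an unlikely accident.

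Now let's imagine that one gene is really missing. The third sequence would have to be an allele, a PCR artefact or a contaminant. Alleles and polymerase errors would differ by a base or two and sit beside their parent sequence, and our rule about repeat reactions removes most errors and chimeras. Contaminating DNA could land on the missing branch, but it should show up in the blanks or as a near-perfect BLAST match to its source, such as human or mouse. Neither route plausibly explains our pattern.

So we can reasonably conclude that both the snake and the crocodile retain HoxB8, HoxC8 and HoxD8. That is the usual amniote set, with no HoxA8 expected, and it gives no sign of a group 8 loss in either animal. The conclusion concerns gene presence, since the fragments don't tell us about the rest of the coding sequence or its expression.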